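A high palmitate load chosen to maximize steatosis can completely mask rescue by the chemical chaperone TUDCA. In human iPSC-derived hepatocytes given oleate and the endoplasmic reticulum (ER) stressor thapsigargin, TUDCA lowers lipid at 0–50 µM palmitate. The effect fades at 100 µM and disappears at 200 µM, although the cells remain viable. Testing only the strongest cocktail therefore misses a real effect and can lead you to dismiss ER stress prematurely.

At high load, fatty acids alone produce only about half the signal, so this background cannot fully explain the lost rescue. One untested explanation is that the combined stress overwhelms the chaperone. Alternatively, TUDCA may weakly inhibit fatty acid uptake independently of ER stress, an effect that abundant palmitate overcomes.

Either way, look for rescue at low palmitate, accepting a signal one-third to one-half as large.

1. Use 0 and 50 µM palmitate, each with 25 µM oleate and 1 µM thapsigargin. Keep the oleate, because thapsigargin alone adds little lipid.
2. Add 500 µM TUDCA or vehicle before each cocktail.
3. Include fatty-acid-only wells at each load to measure what thapsigargin adds, plus carrier and thapsigargin-only controls. Match albumin throughout.
4. Read lipid per cell and nuclear counts at 18 hours.

If you use other cells or conditions, compare TUDCA with vehicle at 0 and 50 µM palmitate and at your usual load, with the same controls. Rescue only at low load shows masking, without identifying its cause, so work there. If your usual load shows clear rescue, keep it. If no load does, confirm that thapsigargin adds lipid and that TUDCA lowers a stress marker, such as CHOP mRNA at 4 hours, before concluding anything.

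Masking is established for TUDCA in one iPSC-derived line at these doses and this timing, and thresholds may differ with other cells, chaperones or albumin ratios. It does not affect every inhibitor, since obeticholic acid still lowers lipid at 200 µM palmitate.

Use the 200 µM palmitate cocktail to screen for compounds that prevent lipid accumulation under heavy load by any mechanism. To ask whether ER stress contributes, test TUDCA at 0–50 µM palmitate. Because rescue alone does not prove that contribution, attribute the lipid to ER stress only if an unrelated chaperone or pathway knockdown also lowers both lipid and stress markers.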